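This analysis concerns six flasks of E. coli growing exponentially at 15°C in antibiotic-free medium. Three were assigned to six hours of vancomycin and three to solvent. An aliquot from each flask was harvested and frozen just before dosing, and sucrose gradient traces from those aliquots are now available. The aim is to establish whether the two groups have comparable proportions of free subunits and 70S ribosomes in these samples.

We will use routine peak integration. Roughly a generation of cold growth in vancomycin can add a particle near 40S, possibly through lysis, which could be mistaken for a 50S precursor without timing, composition and maturation data. These aliquots were frozen before any drug was added, so that concern does not apply.

We expect ordinary profiles in both groups. After baseline subtraction, we will express the 30S, 50S and 70S areas as fractions of their sum and report group differences with confidence intervals, treating each flask as one replicate.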